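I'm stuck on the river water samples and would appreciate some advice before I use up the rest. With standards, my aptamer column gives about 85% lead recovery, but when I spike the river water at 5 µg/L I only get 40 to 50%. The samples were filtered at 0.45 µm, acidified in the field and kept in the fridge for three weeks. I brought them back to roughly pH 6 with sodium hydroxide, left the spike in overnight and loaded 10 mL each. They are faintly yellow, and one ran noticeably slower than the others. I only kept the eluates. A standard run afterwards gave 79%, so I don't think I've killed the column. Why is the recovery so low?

Most likely, organic matter is binding the lead, given the yellow colour and overnight equilibration. In order, I would consider:

1. Humic complexes pass straight through. UV digest the acidified sample with peroxide, destroying leftover peroxide before loading.
2. Neutralisation precipitates iron hydroxide, which scavenges lead and could explain the slow sample. Buffer with MES at pH 5.5 and load immediately.
3. Calcium, magnesium and added sodium compete. Dilute or load less. If your standards are in dilute buffer, their 85% may include nonspecific binding to DNA, which these salts could suppress.

Using one sample, compare 10 mL portions spiked overnight, spiked just before loading, and digested, alongside a standard with matching salts. Keep every fraction and acid rinse the tubes. Improvement after digestion implicates organics, lead left in tubes suggests precipitation or adsorption, and a low salt-matched standard indicates competition. In that last case, check for sequence-specific retention against a poly-T column.

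Failing that, use standard additions before extraction, or direct ICP-MS.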